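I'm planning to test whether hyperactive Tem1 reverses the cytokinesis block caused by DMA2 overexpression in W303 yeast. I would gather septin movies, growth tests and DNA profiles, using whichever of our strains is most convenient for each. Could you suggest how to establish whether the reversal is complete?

A quick pooling of those assays could credit the filmed cells with division they don't achieve. Hyperactive Tem1 restores septin clearance and growth whether BUD4 is truncated, as in native W303, or repaired for imaging. It fully restores division by cytometry only with the truncation.

Genotype BUD4 first. Then take the very strain you film, with wild-type and defect-only controls sharing its allele, and release them from G1 under induction. Call the reversal complete only if that strain also regains its 1C peak normally while the defect-only control does not.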